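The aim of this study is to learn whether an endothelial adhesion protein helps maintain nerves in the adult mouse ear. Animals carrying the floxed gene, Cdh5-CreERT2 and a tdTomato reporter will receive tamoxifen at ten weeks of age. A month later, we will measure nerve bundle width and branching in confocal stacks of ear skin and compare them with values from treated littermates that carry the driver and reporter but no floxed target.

Differences will initially be attributed to Cdh5-expressing cells. In dorsal skin induced at postnatal day 17, this driver recombines in the perineurial sheath of nerves as well as in endothelium. If adult ear behaves similarly, comparing genotypes cannot reveal which tissue is responsible.

We will therefore stain thick ear sections for CD31 and neurofilament, using reporter mice given our exact regimen. In confocal stacks, we will first confirm strong vessel labeling, then inspect bundles of more than five fibers for a surrounding layer that is tdTomato-positive and CD31-negative.

If vessels are well labeled and such layers are absent, we will treat perineurial deletion as an unlikely explanation. If they are present, we will sort labeled cells and assess expression and loss of our gene in the Pecam1-negative population marked by Krt19, Slc2a1, Itgb4 and Perp. Any labeled Schwann or mural cells will be assessed in either case.

Where no labeled non-endothelial population both expresses and loses the gene, we will report an endothelial effect. Otherwise, we will add a cohort with an endothelial driver verified to spare the affected cells.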